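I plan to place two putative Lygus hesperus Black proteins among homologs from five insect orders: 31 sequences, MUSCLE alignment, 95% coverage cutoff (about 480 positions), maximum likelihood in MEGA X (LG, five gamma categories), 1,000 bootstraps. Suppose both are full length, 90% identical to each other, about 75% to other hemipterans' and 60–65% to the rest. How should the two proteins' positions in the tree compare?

Over about 480 positions, 90% identity means that the two proteins differ at roughly 48 sites, compared with about 120 between either one and the other hemipteran sequences, and 170–190 for the remaining orders. They are therefore much closer to each other than to anything else in the alignment.

Similarity does not always identify the nearest relative, because unequal evolutionary rates can leave slowly changing sequences looking alike. For that to separate this pair, though, one would need a true closest relative that had changed much faster, and the orderly fall from 90% to 75% to 60–65% gives no hint of that. Both proteins are full length, so missing data should not displace either, and sequences this similar generally align well. LG with gamma-distributed rates is suitable for this amount of divergence.

The deeper branches among orders may have modest support, as is common with a single protein, but that has little bearing on this pair. If they come from separate genes, their grouping would suggest a duplication after the Lygus lineage split from the other sampled hemipterans.

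Expect the two proteins to be sisters on relatively short branches within the hemipteran Black group, with strong bootstrap support for their pairing, probably around 95–100%.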